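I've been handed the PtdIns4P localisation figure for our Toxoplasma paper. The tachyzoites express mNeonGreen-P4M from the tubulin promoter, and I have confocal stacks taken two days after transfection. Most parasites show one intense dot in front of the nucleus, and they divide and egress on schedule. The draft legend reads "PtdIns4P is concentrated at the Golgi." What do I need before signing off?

I need to know whether P4M made that dot. Abundant, tight-binding probe can gather dense granule cargo into a cluster of undersized vesicles near the Golgi, probably by sequestering the lipid. Growth stays normal, so healthy cultures settle nothing. I'll stain GRA3 in these parasites, probe-free parasites and parasites carrying non-binding P4M K568A, then score clustering from the cargo channel alone. If only the binding probe gathers GRA3, my legend will say "probe-induced." For the map itself, I'll use GOLPH3 or dim P4M cells whose granules match the probe-free pattern.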